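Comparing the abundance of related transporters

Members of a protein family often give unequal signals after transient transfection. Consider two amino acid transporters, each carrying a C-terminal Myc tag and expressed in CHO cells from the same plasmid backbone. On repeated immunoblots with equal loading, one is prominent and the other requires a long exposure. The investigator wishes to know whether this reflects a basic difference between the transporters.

First, reclone both transporters into a backbone with a different 5′ untranslated region, leaving tags and Kozak sequences unaltered. Blot the four combinations together within the linear range, correct for loading, and compare the ratio of the two transporters between backbones.

This step is necessary because a shared vector may suit one coding sequence much better than another, and replication merely reproduces that bias. A changed ratio demonstrates vector dependence, which can account for nearly the entire gap. An unchanged ratio makes an intrinsic cause more plausible, without proving it, and warrants mechanistic work.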